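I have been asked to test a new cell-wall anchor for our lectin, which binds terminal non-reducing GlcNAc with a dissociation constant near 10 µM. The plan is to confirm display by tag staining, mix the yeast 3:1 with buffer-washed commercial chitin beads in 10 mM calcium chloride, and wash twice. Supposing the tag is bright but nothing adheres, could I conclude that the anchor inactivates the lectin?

That inference treats a bulk solid as a guaranteed supply of one particular site. But packing or coverings can put sites beyond a probe's reach, making plentiful material behave as if it were scarce. An abundant HIV envelope protein, for instance, can hardly stain when a sugar chain overhangs the antibody's target.

My target occurs once per long chitin chain and may lie within crystalline material. Yeast with a working lectin of this affinity can fail entirely on untreated beads, probably because they cannot form enough simultaneous bonds. I could end up discarding a good anchor.

I will partially digest the beads with mixed endo- and exochitinases to create ends, reserving some untreated. Lacking validated conditions, I will try 0.1–1 mg/mL at pH 6 and 25 °C for 15, 60 and 240 minutes, then wash out the competing sugars. Displaying and non-displaying yeast will go on both preparations. I will suspect the new anchor only if it fails on digested beads that hold a known active construct.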